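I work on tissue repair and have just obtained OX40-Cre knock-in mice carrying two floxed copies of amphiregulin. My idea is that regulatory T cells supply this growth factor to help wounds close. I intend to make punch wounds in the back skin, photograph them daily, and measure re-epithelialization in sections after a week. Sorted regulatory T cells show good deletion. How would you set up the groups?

Most people would start by wounding mutants alongside Cre-negative littermates. However, OX40-Cre is also extensively active in healthy epidermis and follicles, so assume that the keratinocytes closing the wound lack amphiregulin too. That comparison cannot separate the two sources.

Instead, give irradiated, congenically marked, Cre-negative hosts either Cre-positive flox/flox marrow or Cre-positive marrow with wild-type amphiregulin. Confirm chimerism after eight to twelve weeks, and then wound them. Use Rag-deficient hosts if surviving regulatory cells could compensate. A T cell effect should follow the donor's genotype.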